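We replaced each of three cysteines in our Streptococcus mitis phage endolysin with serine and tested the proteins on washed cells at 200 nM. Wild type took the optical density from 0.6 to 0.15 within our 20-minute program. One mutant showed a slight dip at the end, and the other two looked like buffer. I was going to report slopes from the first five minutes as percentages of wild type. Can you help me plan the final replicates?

Run the replicates for at least three hours, and report lag and maximal rate separately. A mutant can remain flat for over an hour, then lyse quickly and kill about as well as wild type. Five-minute slopes would miss that, and your late dip may be the start of such a decline.

Keep concentrations equal, read each minute, and shake briefly every five minutes. If the enzyme is cysteine-dependent, add parallel wells with 10 mM dithiothreitol, though rescue would not prove oxidation. Give each buffer an enzyme-free control, and extend any unfinished curves.

After inspecting the raw traces and correcting for control decay, fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]. A1 and A2 are the top and bottom plateaus, t0 is the midpoint, and τ sets the width. Lag equals t0 − 2τ, and maximal rate equals (A1 − A2)/(4τ). If wild type drops immediately, call its lag unresolved and take its steepest slope.

Plate for survivors at one and three hours against time-matched controls. The three-hour figure has thin support, so let your slowest mutant set future run lengths.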